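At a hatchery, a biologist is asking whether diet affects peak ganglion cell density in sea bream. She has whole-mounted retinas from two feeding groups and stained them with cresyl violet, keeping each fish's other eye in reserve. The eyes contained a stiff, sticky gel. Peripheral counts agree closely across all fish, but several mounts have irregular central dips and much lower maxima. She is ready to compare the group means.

**1. What should she suspect before attributing anything to diet?**

She should suspect leftover vitreous. It can stick most stubbornly over the centre and horizontal meridian, leaving crowded cells too pale to count. A dense region may then look fragmented and lose half to two thirds of its apparent peak. Agreement at the edges says nothing about central staining.

**2. How can she tell whether the dips are real?**

She should compare cells in the dips with peripheral cells on every slide, ideally without knowing the diet. Strongly stained cells lying far apart support a real dip. Faint fields must be recorded as missing. The size of the problem in bream is uncertain, so she should also check whether pale fields coincide with adhering gel.

**3. What should she do if the likely peak is pale?**

She should prepare the reserve eye, removing all the vitreous she can without scraping the cells and rechecking the meridian before staining. Only evenly stained mounts should enter the comparison. Counting more fields on the original slide would still miss the unstained cells.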